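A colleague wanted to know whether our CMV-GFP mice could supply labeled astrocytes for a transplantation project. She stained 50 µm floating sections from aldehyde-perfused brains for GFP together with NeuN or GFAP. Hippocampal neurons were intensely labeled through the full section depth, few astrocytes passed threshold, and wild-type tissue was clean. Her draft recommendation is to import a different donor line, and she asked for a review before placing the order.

She followed the customary approach of staining without retrieval and treating bright neurons as proof that the antibody worked. That only proves it worked in neurons. Astrocytes expressing the reporter can remain faint in the same fixed section, probably through epitope masking, so a broadly expressing line looks neuronal. Neither clean wild-type tissue nor good penetration excludes this.

I would hold the order until she has compared heated sections with their unheated neighbors from each mouse, with wild-type sections in both groups. After washing, one group goes into 0.1 M Tris (pH 8.0) containing 50 mM glycine for 15 minutes at 80°C. She should let it cool and rinse it in 0.1 M phosphate buffer. This heating, done before blocking, is the change that matters most.

Both groups are then blocked in phosphate buffer with 10% horse serum and 0.4% Triton X-100 for 12 hours at 4°C. They spend another 12 hours at 4°C in the same mixture with rabbit anti-GFP and a non-rabbit NeuN or GFAP antibody, initially at 1:1,000. Washing, fluorescent secondaries at 1:1,000 overnight at 4°C, further washing and mounting complete the stain. Any cortical counts also need S100β or SOX9, since GFAP overlooks many astrocytes there.

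She should use one confocal configuration suited to faint astrocytes and read the antibody channel, because heat can dim GFP itself. Background may shift too, so cutoffs must come from matching wild-type sections. In each region, she should calculate the share of marker-positive cells that also show GFP.

A higher share after heating, with blank controls and preserved structure and markers, means she should judge the line on heated tissue. We may already own a suitable donor. The benefit is not well established across fixatives and antibodies, however. If she sees no gain, she can drop the heating, and her case for importing becomes stronger.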